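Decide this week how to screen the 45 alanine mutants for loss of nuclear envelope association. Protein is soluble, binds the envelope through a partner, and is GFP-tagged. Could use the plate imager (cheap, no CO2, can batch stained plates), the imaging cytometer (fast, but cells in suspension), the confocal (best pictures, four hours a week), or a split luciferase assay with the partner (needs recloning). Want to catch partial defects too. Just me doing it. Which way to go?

I'll use the plate imager on live cells in HEPES-buffered medium, which covers short reads without CO2. Fixing and permeabilizing can wash out unbound protein, so a partial defect could leave a normal-looking rim, or strip real binding. The cytometer adds cell harvesting, and luciferase means recloning to measure only partner binding.

I'll run triplicate wells in glass-bottom 96-well plates on three days, with wild type, GFP alone and ideally partner knockdown. Keeping plates warm, I'll image at 40x, draw a rim mask from live Hoechst, and score its share of background-subtracted whole-cell GFP in a few hundred dim, expression-matched cells per mutant.

First, this week, I'll pilot the controls. Processing effects vary by protein, so I'll compare the same wells live and after PFA, and batch fixed plates only if they agree, including for a partial defect. If soluble GFP hides the rim, I'll lower expression or add a red envelope marker rather than extract. Confocal hours go to hits and borderline cases, also live, with a blot to rule out unstable mutants.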